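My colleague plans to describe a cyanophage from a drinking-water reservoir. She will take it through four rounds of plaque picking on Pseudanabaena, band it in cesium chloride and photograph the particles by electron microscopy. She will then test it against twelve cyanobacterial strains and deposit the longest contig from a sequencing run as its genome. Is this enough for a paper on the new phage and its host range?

She needs to count genomes first. Two dissimilar ones can survive repeated picking and banding while the particles look alike. This is known from one Pseudanabaena phage stock, with cause and frequency unknown, and keeping only the longest contig would hide it. She should sequence nuclease-treated, purified particles from her assay stock, assemble all clean reads de novo, inspect every viral contig and map the reads back. If several genomes appear, she should test single-plaque lysates and uninfected host by genome-specific PCR. The host range belongs to the stock until one genome explains the viral reads without consistently mixed bases.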